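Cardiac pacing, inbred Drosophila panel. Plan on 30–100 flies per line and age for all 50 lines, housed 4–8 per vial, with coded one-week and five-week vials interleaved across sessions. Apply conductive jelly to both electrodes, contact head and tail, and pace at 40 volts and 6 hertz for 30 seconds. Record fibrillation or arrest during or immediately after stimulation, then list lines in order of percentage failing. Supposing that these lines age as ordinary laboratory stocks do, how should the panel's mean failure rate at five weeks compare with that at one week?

If this comparison misled me despite coding and interleaving, where would I look? My first thought is survival, since only flies alive at five weeks get paced. If those with weak hearts die first, I will underestimate the decline. But erasing it would take heavy, strongly heart-specific mortality, and most flies from ordinarily ageing stocks are still alive at five weeks. A few frail lines might be affected without overturning the panel mean.

I also wonder about the ranking. With 30–100 flies, each percentage has a standard error of roughly 5–9 points, so the extreme lines will partly owe their places to luck and should be retested. Across 50 lines, though, that sampling error falls to around one point, and interleaving spreads session differences in jelly or electrode contact over both ages. Neither comes close to the expected age effect.

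Ageing fly hearts become markedly less able to tolerate pacing, so I expect the mean failure rate to be clearly higher at five weeks. My rough estimate is 20–35% at one week and 50–75% at five, about a two- to threefold rise, with individual lines varying considerably around that trend.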